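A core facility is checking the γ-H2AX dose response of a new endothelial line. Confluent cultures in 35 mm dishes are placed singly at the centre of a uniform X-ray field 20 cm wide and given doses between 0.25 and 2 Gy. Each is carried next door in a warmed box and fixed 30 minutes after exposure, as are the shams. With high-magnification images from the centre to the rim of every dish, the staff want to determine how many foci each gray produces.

Count the foci, subtract the sham mean and fit the dose response in the usual way. The trip next door calls for no correction.

Carrying becomes a concern when only part of a monolayer is irradiated and the quantity sought is damage in its unexposed neighbours. That damage seems to rely on cells relaying a signal, and stirring the medium probably thins out the messengers involved. On the limited evidence available, such cultures should be kept still or checked against stationary ones. Here, however, a 20 cm field covers the whole 35 mm dish. Every scored nucleus received the dose directly, and there is no unexposed region for a relay to reach.

The analysis proceeds as follows.

1. Confirm the delivered doses from the facility's dosimetry, and check that the interval before fixation was the same for all dishes, since foci develop and resolve over time.
2. Code the images so that the scorer does not know the dose. Apply the same focus size and intensity criteria throughout, with a consistent rule for excluding mitotic or uniformly stained nuclei.
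3. For each dish, divide the total number of foci by the number of nuclei scored. Central and peripheral images can be pooled because the exposure was uniform.
4. Subtract the mean for shams from the same session. This accounts for background foci, including any caused by handling.
5. Plot excess foci per nucleus against dose and fit a straight line over the linear range. Inspect the highest doses for flattening caused by overlapping foci.
6. Report the slope with a confidence interval, treating independent culture preparations as the replicates.

The slope is the yield of foci per nucleus per gray at 30 minutes under these imaging conditions. The staff can use it as measured and keep their present routine.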